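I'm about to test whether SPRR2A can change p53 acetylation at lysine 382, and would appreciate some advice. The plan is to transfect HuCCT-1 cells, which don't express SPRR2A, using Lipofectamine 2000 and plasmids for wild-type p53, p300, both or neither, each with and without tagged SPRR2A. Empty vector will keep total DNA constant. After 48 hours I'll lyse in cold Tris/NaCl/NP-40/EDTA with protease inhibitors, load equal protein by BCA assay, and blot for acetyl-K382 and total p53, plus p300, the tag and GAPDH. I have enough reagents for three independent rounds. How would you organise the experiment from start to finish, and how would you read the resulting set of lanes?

Your lysis buffer has no deacetylase inhibitors, so some acetyl-K382 could be lost after harvest. Cold, quick handling limits this, dilution deprives sirtuins of NAD+, and p300 overexpression should give ample signal. It is unlikely to overturn the comparison, though about 1 µM trichostatin A and 10 mM nicotinamide in the buffer are cheap protection. Keep them out of the culture medium, where they could mask an effect working through deacetylases.

Each round has eight conditions: vector, p53, p300 and both, each with and without SPRR2A. Seed equally, transfect from master mixes, harvest together on ice and denature promptly after the BCA assay. Run each pair side by side, using parallel blots for acetylated and total p53 and a low-percentage or gradient gel for p300. Keep exposures unsaturated and do the rounds on separate days.

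First confirm expression, and check that p53 plus p300 gives more acetylation than p53 alone. Lanes without p53 plasmid report the line's endogenous mutant p53. Your main comparison is p53 plus p300, with versus without SPRR2A, expressed as acetyl-K382 over total p53 within each round.

A consistent shift in that ratio with steady p300 means that SPRR2A changes K382 acetylation, directly or indirectly. If both p53 signals move in proportion, it changes p53 abundance. If p300 moves too, altered enzyme supply may explain the effect. An unchanged ratio argues against a large effect under these conditions.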